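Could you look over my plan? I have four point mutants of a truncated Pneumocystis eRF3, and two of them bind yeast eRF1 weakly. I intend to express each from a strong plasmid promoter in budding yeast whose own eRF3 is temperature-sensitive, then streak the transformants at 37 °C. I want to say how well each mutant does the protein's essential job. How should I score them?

Scoring those streaks alone is usual, but it can underrate weak binders. The inactivated host protein may still compete for eRF1, or your mutants may themselves be heat-sensitive. Evidence is thin and results differ between labs, so check yours.

Retest poor growers with host eRF3 depleted through a tet-OFF promoter, at both 30 and 37 °C, and confirm its loss by blot. If your protein self-assembles, retest good growers too, since resident protein can hide defects. Call recovery only at 30 °C heat sensitivity, and otherwise use the depleted host's score.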